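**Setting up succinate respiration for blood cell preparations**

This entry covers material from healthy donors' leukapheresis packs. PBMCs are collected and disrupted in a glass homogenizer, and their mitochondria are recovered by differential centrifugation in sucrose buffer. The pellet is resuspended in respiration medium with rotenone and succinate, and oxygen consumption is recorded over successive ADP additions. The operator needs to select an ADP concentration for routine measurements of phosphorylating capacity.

Titrating to maximal respiration is customary, but it selects too much digitonin when permeabilizing PBMCs, depressing uncoupled capacity below ADP-stimulated capacity. That situation calls for full runs to find a dose keeping both high and similar. These mitochondria were released mechanically, without detergent, so ordinary titration applies.

1. Add ADP until respiration stops rising, because it already has access to the mitochondria.
2. Adopt a concentration comfortably on the plateau, so that ADP stays saturating.
3. Subtract the rate after antimycin A, because that remainder is background oxygen consumption.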